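Error bars come out too narrow when all the repeats behind them share an influential circumstance.

**Perception.** When people are directed to report whole shapes or their details, their bias scores hold steady within a sitting but shift between visits. Temporary states probably colour the entire sitting, so adding trials doesn't help.

**Vaccines.** The potency of rabbit antibodies against a parasite can differ between cohorts given the same vaccine. The cause is unknown, and assaying one cohort's stored sera again cannot show how far the next cohort will depart.

**Apply it.**

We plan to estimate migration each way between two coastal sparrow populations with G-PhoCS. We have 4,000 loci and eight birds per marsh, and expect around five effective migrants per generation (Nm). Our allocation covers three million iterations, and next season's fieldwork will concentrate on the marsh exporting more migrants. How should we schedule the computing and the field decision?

The decision could end up resting on one calculation's internal precision, which leaves dependence on its starting point untested.

| Role | Perception | Vaccines | Sparrows |
|---|---|---|---|
| Held fixed | Sitting | Cohort | Chain's start |
| Internal repeat | Trials | Assays | Iterations |
| Revealing repeat | Another visit | New cohort | New seed |

One long chain could confidently send us to the wrong marsh. The analogy cannot locate the danger zone, but for G-PhoCS it begins around Nm = 1. Above that, amount and direction can differ between runs, probably because the populations are nearly panmictic, or freely interbreeding.

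**What to schedule.** Budget for at least three differently seeded chains, each long enough to mix, and don't pool any that disagree. Reserve time for replicate analyses of matched simulations, with one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10. Unless chains and simulations both support a direction, report high gene flow of unresolved direction and book both marshes.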